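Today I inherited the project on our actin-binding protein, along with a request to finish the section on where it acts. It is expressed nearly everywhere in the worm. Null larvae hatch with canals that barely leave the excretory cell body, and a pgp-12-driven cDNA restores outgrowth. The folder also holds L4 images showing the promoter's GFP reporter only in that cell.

Above all, I need to see this exact promoter fragment's activity in whole embryos, at the rescue construct's copy number. Outgrowth starts there, so L4 pictures answer the wrong question. Reporters for pgp-12 also appear in other embryonic tissues, and swapping to glt-3 would bring the same problem. That evidence is only qualitative, which is another reason to look myself.

If expression is broader, I will redo the rescue with the 785 bp upstream of the T28H11.8 start codon. I must check its onset, because it may miss lumen initiation and leave a failure uninterpretable.

For necessity, I will add ZF1 to the endogenous protein and supply ZIF-1 from that promoter, confirming loss in this cell alone. I need driver-only animals and tagged animals with no driver, since endogenous ZIF-1 attacks the tag in early somatic cells. An actin regulator could well be needed then, in which case I will use zif-1(gk117).

For now, my draft will say, "Rescue is consistent with action in the excretory cell, although other embryonic tissues may contribute."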